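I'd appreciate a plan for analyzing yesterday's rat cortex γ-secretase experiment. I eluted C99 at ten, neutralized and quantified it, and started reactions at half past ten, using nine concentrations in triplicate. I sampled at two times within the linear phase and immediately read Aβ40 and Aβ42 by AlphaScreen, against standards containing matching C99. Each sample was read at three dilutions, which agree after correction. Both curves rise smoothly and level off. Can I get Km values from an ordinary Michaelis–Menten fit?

Yes, the ordinary fit is appropriate. These titrations can mislead when C99 has been stored frozen, especially for over a week, because the low-substrate signals may become irregular, probably through aggregation. Your protein went from column to reaction in half an hour, so storage plays no part. Your dilutions also agree, and you can analyze the data you have.

1. Convert counts to concentrations using the standard curve with the corresponding C99 content. Keep readings within your assay's linear range, typically about 0.25–20 nM Aβ.
2. Multiply by the dilution factors and average the dilutions to obtain one value per sample. They are repeated measurements of the same material, so they do not count as separate replicates.
3. Calculate each rate as v = (P2 − P1)/(t2 − t1), where P1 and P2 are the product concentrations at your two sampling times. Using this interval keeps the initial lag in product formation out of the rate.
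4. Divide by membrane protein concentration if you want specific activities, and confirm that only a small fraction of the substrate was consumed.
5. Fit v = Vmax[S]/(Km + [S]) by nonlinear regression, with [S] as the C99 concentration in the reaction. Use weighting if the replicate spread grows with the rate. Avoid a double-reciprocal fit, which magnifies error in the smallest rates.
6. Inspect the residuals for trends, and check that your concentrations extend well to either side of the fitted Km.
7. Treat Aβ40 and Aβ42 separately and call each Km apparent, since the fraction of cleavage yielding Aβ40 decreases with increasing substrate.

Report both parameters with confidence intervals, noting that these describe the precision of one run. In the methods, give the detergent concentration, the sampling times and the interval between elution and assay, so that others can follow the same schedule.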